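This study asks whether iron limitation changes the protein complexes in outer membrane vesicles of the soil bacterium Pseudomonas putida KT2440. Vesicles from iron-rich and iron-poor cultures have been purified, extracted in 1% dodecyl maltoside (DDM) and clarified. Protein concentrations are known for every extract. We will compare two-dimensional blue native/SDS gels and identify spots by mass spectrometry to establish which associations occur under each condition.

The usual first move would be to add dye to the clarified extracts and load them. However, vesicle extracts can remain unresolved after clarification, perhaps because of dissolved lipid, and we could then score a smeared complex as absent. Extra centrifugation or desalting is unlikely to prevent this. We will therefore evaluate an ultrafiltration wash before comparing conditions.

**Preparation.** Each pilot extract will be divided into three 250 µl portions and kept chilled. One will remain untreated. The other two will each receive 2.25 ml of native sample buffer with 0.5% DDM and be reduced to 250 µl in 100 kDa regenerated cellulose concentrators. This cutoff retains complexes while limiting the build-up of DDM micelles. We will initially use about 3,000 × g, pausing often to mix gently. One washed portion will undergo another cycle with 0.1% DDM.

**Loading.** We will repeat the protein assay and load equal amounts. Coomassie G-250 will be added at the last moment, at a dye-to-detergent ratio near 1:4. A 40 µl sample at nominally 0.5% DDM will thus receive 1 µl of 5% stock.

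**Selection.** Washing is supported only by visual gel assessments in one Bacteroidetes species, without lipid measurements, so our pilot will decide its use. We will select the mildest preparation that yields compact, vertically aligned spots in both conditions, including no wash if that suffices, and apply it to all samples. Filtrates will be examined for proteins of interest. Subcomplexes seen only after washing will be flagged as possible dissociation products.

**Contingency.** If resolution stays poor or a target is scarce, we will separate the extract on a detergent-containing glycerol gradient and analyse the 0.5 ml fractions with the most target.

**Reporting.** Aligned proteins will be listed as candidate partners with approximate native masses. Proteins that still streak will be recorded as unresolved.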